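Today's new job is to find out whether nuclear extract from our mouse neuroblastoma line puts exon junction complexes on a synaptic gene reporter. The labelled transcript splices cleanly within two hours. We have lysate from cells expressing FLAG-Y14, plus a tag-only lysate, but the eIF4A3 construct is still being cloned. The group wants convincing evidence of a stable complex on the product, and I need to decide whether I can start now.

Y14 is enough to start. My first instinct was to wash gently because it reaches RNA only through eIF4A3, but that underrates the complex. Once MAGOH–Y14 has locked eIF4A3 shut, the assembly tolerates 1% Empigen BB, and UV crosslinking is unnecessary. Gentle washing alone would tell me less about stability.

I will put the lysate in before splicing, then split the finished reaction. One portion gets a mild immunoprecipitation. The other gets the same buffer plus 1% Empigen from binding through the last wash. After proteinase K treatment and extraction, I will quantify the spliced band, subtract tag-only background, divide by input and multiply by the input fraction loaded. An intronless transcript should stay near background.

Resistant spliced mRNA would show stable deposition, though it would not show that Y14 touches RNA. The supporting evidence is qualitative and from human extracts, so my paired portions will tell me how much the mouse material loses.

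When tagged eIF4A3 is ready, Empigen will matter even more, because under mild conditions that bait also collects splicing complexes where no clamp has formed.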